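How do you know that a signal belongs to the thing you are measuring?

In the excised cochlea, brightening after injury is taken to report calcium. Yet tissue without any calcium indicator can brighten too, probably because shrinking cells change how light travels through it. Responses can then appear larger and more widespread than they are.

In leaf cells, a green ring around a chloroplast is taken to mark a fluorescently tagged protein. Yet untagged chloroplasts can show such rings, so the protein acquires a false address. In both cases the specimen itself contributes to the reporter's channel.

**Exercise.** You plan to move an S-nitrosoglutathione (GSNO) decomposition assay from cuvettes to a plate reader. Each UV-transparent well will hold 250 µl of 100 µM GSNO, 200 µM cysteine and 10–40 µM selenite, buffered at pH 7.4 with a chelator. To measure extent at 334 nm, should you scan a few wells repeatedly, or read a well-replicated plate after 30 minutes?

**Solution.** The reading pools everything in a changing sample, so background can impersonate the target. GSNO is the reporter, and selenite–thiol products match the green ring. Like the cochlear brightening, they arise from the treatment itself. They would make decomposition look too small.

Choose repeated scans. In cuvettes at 37 °C, GSNO is gone in about five minutes or less, and products then build a plateau, despite A500 subtraction, that can suggest half remains. Its size and timing in wells need checking. Take spectra about every 30 seconds for 30 minutes, including GSNO-free wells, where a rise near 480 nm would reveal products. Judge extent from the minimum of A334 − A500 and loss of the band, reporting a lower bound wherever the trace turns upward.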